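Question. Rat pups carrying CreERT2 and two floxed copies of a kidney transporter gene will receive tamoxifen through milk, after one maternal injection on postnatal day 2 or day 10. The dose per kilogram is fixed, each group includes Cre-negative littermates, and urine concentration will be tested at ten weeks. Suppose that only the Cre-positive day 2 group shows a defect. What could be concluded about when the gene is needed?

Model answer. Tamoxifen toxicity in newborns would not by itself explain the defect, since the unaffected Cre-negative littermates drink the same milk.

The difficulty is that age sets both the biological stage under test and the conditions under which the intervention must work. Whenever those vary together, a weaker outcome may simply reflect a weaker intervention.

In mice dosed this way, measured deletion of kidney Pkd1 falls from roughly 30% at day 2 to around 1% at days 8–10, far more than growth predicts. The evidence is narrow and the cause unknown, so a similar fall for this rat gene is only a suspicion. If it occurs, however, the day 10 rats would be healthy because they retain the gene, and a lifelong requirement could be mistaken for an early developmental window.

The result would thus show that early deletion causes a defect, while leaving the later requirement open. To settle it, measure the transporter locus itself for each induction day in several litters, with uninduced controls, since a reporter may behave differently. Ratios of copies inside and outside the floxed region can understate deletion when excised circles remain, so confirm both ages with a calibrated recombined-junction assay. Allow for just 1% in the late group, collecting at least 100 positive droplets. Attribute the difference to developmental stage only if deletion proves comparable.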